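Seeing nearly normal neuronal pruning in flies with a "null" allele of the receptor Draper, you might hastily infer a backup receptor. In fact, the allele leaves some protein, and a true null disrupts pruning consistently. In general, an incomplete knockout can make a necessary part look dispensable.

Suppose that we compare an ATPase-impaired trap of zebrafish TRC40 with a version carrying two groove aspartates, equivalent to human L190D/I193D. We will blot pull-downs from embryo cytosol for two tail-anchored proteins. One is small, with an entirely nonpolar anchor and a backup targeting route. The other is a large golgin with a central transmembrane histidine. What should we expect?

This plan also trusts a lesion to remove a function, although whatever survives can support the outcome.

| Fly | Fish |
|---|---|
| Supposed null | Aspartate groove |
| Pruning continues | Binding continues |
| Backup receptor wrongly inferred | Second site perhaps wrongly inferred |

The difference is that the groove may become selective. The human mutant loses ordinary clients, regardless of backup routes, but retains or enriches histidine-bearing golgins, possibly through charge. So tentatively expect the small protein to drop and the golgin to stay.

Before calling the golgin groove-independent, test lysines at both positions, comparing client-to-bait ratios with the original trap. Loss would suggest charge-sensitive groove binding, and continued retention would suggest another mode.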